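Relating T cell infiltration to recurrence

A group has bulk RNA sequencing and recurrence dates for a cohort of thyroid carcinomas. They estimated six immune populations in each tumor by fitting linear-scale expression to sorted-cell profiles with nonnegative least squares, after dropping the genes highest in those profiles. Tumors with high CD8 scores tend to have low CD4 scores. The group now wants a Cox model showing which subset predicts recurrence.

Before modeling recurrence, correlate the two scores across tumors. Pearson r ≤ -0.3 suggests an artifact: genes extreme only in tumors survive reference trimming, dominate squared error, and shift signal between similar profiles. If flagged, identify each tumor's most expressed signature gene, delete all these genes from every tumor and the reference, and refit. Repeat until r exceeds -0.3, then model the refitted scores. Merge subsets only if anticorrelation persists or markers run out. This heuristic selects the final correlation, so check accuracy against subset staining, and report both correlations and the deleted genes.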